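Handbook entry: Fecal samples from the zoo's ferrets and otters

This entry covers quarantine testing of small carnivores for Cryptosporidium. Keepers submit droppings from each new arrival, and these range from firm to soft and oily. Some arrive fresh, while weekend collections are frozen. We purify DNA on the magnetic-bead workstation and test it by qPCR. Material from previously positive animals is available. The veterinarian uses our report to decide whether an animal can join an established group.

Direct extraction can carry fecal inhibitors into PCR and make an infected animal look negative. In cat feces, a solvent wash can remove three to four cycles of delay. Evidence is narrow and does not cover these species, frozen material, or whether bead beating or inhibitor-removal buffers work as well, so complete step 8 before routine use.

1. Homogenize the droppings and weigh 100 mg into a chloroform-resistant tube. Include firm samples, because appearance is a poor guide to extract quality.
2. In the fume hood, add 1 mL of chloroform:methanol, 2:1 by volume. Do this before lysis, so that lipids dissolve while DNA remains largely in the solids.
3. Mix vigorously for 30 seconds and vortex for 10 seconds to expose all the material to solvent.
4. Centrifuge for 5 minutes at 2,000 rpm. Rotors differ, so adjust if the solids fail to separate.
5. Remove both liquid phases to halogenated waste. Retain every solid, including the interface layer, since it may hold parasites.
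6. Dry at 40°C for 10 minutes, or longer if needed to prevent solvent carryover. Begin the normal kit protocol with these solids.
7. Add a fixed amount of a control DNA absent from the samples to reactions containing extract and reactions containing water. Calculate ΔCt = extract Ct − mean water Ct within one run, because controls drift between runs. Percent recovery is roughly 100 × 2^(−ΔCt). A ΔCt above 1 means inhibition, and above 3 means strong inhibition.
8. Validate on paired washed and unwashed aliquots, including known positives, because the spike cannot detect DNA lost in washing. Include frozen material, as freezing can rupture parasite cells. Adopt the wash if ΔCt falls and positives amplify at least as early. Already uninhibited extracts may gain little.
9. Continue step 7 routinely, because strong inhibition often survives washing. Dilute or repurify affected extracts before reporting a negative.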